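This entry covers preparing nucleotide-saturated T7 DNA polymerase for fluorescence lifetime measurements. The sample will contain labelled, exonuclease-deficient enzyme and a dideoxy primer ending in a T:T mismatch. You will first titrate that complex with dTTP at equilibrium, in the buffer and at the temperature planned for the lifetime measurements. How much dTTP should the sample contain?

An equilibrium titration measures binding to the complex in the cuvette. Trouble arises when a dideoxy Kd or a mismatch extension midpoint is taken as the affinity with a normal primer. Here you titrate the very complex you will use, so proceed normally.

1. Correct for inner filtering, because absorption can distort the curve.
2. Titrate to a plateau and fit Kd, because the endpoint defines saturation.
3. Calculate occupancy as [dTTP]/(Kd + [dTTP]), using free nucleotide because binding consumes some.
4. Prepare the sample with free dTTP at twenty times Kd, giving about 95% occupancy.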